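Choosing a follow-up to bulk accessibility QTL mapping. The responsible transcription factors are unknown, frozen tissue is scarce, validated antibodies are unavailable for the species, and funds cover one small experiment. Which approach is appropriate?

Start with motif disruption analysis of the existing QTLs, which needs no tissue or antibodies. Score both alleles against JASPAR motifs, compare with matched non-QTL variants in peaks, and shortlist families whose stronger motif consistently tracks accessibility. In mixed tissue, pooling can hide cell-specific factors, so also test within each cell type's regions, restricting both QTLs and controls. Single-cell ATAC from the same tissue and stage supplies these, even from other individuals. Use any expression data to choose among family members.

Then fund one test:

- My choice would be gel shifts with two or three in vitro translated factors against both alleles of about five variants, including unlabelled competitor and lysate-only controls. This tests allele-specific binding, though not occupancy in tissue.
- Reporter assays are better if regulatory activity matters most and suitable cells exist.
- One single-nucleus ATAC run may help if mixed tissue yields few candidates and no atlas exists.
- DNA pulldown with mass spectrometry is the fallback if no motif emerges, provided cultured cells can supply the extract.

Choose fine-mapped variants near peak summits, since they are likeliest to be causal.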